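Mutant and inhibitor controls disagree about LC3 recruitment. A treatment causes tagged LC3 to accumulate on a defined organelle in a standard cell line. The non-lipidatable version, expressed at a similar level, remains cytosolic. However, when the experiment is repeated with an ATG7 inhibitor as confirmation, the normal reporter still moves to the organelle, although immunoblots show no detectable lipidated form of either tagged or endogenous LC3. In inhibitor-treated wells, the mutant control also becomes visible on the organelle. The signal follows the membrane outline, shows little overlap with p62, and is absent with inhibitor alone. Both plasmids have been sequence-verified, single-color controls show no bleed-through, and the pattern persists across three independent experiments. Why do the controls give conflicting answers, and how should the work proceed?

Most likely, recruitment does not require lipidation, and the mutant control alone hid that. Without inhibitor, cells still make endogenous lipidated LC3, which may be recruited in preference to the mutant, however well you match expression. Blocking ATG7 removes that pool, and both reporters reach the organelle unconjugated. Competition is plausible but unproven, and the lipidated form may still be the one normally used.

My first guess at the binding site is that treatment exposes a protein with an LC3-interacting region (LIR). Normally, lipidated endogenous LC3 and GABARAP would occupy it or promote its removal. Without them, sites become free or accumulate, and soluble LC3 binds. The smooth outline and low p62 overlap favor this over aggregates. Alternatively, losing conjugation may worsen organelle damage and expose new sites. An off-target inhibitor effect is less likely.

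First, test your existing reporters in ATG7, ATG5 or ATG3 knockout cells and their parental line, each with vehicle or treatment. Confirm that the knockout lacks LC3-II even after chloroquine. If treatment recruits both reporters there without inhibitor, lipidation is dispensable. If the inhibitor is still needed, suspect an off-target effect and use the knockout instead. In parallel, add the docking-site mutations F52A/L53A (LC3B numbering) to the non-lipidatable construct. Compare it with both existing reporters and the tag alone, with and without inhibitor during treatment. Loss of recruitment points to LIR binding, whereas recruitment of the tag alone suggests nonspecific association.

While those are being made, try photobleaching or a brief digitonin extraction before fixation, starting around 25 to 50 µg/mL for one to two minutes. Protein-bound LC3 usually exchanges faster and washes out more readily than conjugated LC3. If docking is confirmed, knock down that organelle's known receptors, with proximity labeling as the fallback. If the docking mutant still binds, check organelle integrity and try a shorter or milder treatment.

Report both results together, and don't claim a lipidation requirement from the diffuse mutant. Blot endogenous LC3 in the isolated organelle fraction, with a membrane protein as the loading control. LC3-II there supports conjugation when it is available, while a treatment-dependent gain in LC3-I without inhibitor suggests that unlipidated LC3 also binds in normal cells.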